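When preparation removes a distinctive part of a sample, the rest stops speaking for the whole. Today's reading gave me an example. Dissecting a retina for mounting cuts away some of the rim, where cells are sparse, so even flawless counting gives too high a density and too low a total. Diseased retinas possibly lose more rim, which could mask cell loss.

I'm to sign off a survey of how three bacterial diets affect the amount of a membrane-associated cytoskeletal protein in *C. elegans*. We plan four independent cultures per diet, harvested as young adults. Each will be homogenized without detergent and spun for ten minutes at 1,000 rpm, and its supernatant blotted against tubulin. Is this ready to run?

Our pellet is the trimmed rim, except that it may be rich in the target, since it can contain plasma membrane. A diet that drives more protein onto membranes would appear to deplete it, and four cultures would simply repeat the error. Whether diet does this is unknown to me, but between genotypes this very spin can turn redistribution into a seeming twofold loss.

So it isn't ready. Retinal workers restrict comparison to a region preserved in every mount, whereas I can keep everything, and should handle the spin as a fractionation. For totals, I'll boil about 100 adults per culture in 60 µl of SDS buffer without clearing. From matched homogenates, I'll save input, resuspend pellets to their supernatants' volumes, and load equal volumes, checking that the two signals add up to the input. Only a change in uncleared lysate will count as a dietary effect on abundance.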